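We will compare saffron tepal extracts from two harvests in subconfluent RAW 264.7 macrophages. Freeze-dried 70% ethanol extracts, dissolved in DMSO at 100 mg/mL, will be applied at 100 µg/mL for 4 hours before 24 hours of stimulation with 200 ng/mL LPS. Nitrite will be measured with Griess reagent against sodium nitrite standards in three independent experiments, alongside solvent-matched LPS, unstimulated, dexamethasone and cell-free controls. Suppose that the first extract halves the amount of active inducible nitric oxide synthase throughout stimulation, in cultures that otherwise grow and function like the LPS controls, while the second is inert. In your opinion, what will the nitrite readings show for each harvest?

I start with what the Griess reagent measures, which is nitrite accumulated over the whole stimulation. Unstimulated RAW 264.7 cells make very little, so nearly all the rise after LPS comes from inducible nitric oxide synthase. If there is half as much active enzyme throughout, and arginine is not limiting, I expect about half as much product. Ordinary medium should supply enough arginine for a subconfluent culture over 24 hours.

Could the first extract lower nitrite just by damaging the cells? It would take a large loss of functioning cells to mimic a halving, and these cultures are stipulated to grow and function like the controls. The DMSO is only 0.1% and is matched, so I can set toxicity aside.

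I also wonder about the extract itself. Tepals contain anthocyanins, which turn red in acid and absorb near the Griess wavelength, and flavonols that could intercept some nitric oxide. However, 100 µg/mL of crude extract probably supplies only a few micromolar anthocyanin, much of which will degrade during 28 hours in warm, neutral medium. My rough estimate is a few hundredths of an absorbance unit at most, against several tenths for the LPS response, and the cell-free wells let me subtract it. Scavenging would have to remove a sizeable share of tens of micromolar product generated continuously over a day, so I expect it to be a minor contribution at this dose.

I therefore expect the first harvest to give about half the LPS-induced nitrite, after subtracting the unstimulated baseline, and the second to match the solvent-treated LPS control. As a rough illustration, if unstimulated cells give 2 µM and LPS gives 40 µM, the first should read near 21 µM and the second near 40 µM. Dexamethasone should lower the signal, and the comparison should fairly reflect the difference between harvests.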